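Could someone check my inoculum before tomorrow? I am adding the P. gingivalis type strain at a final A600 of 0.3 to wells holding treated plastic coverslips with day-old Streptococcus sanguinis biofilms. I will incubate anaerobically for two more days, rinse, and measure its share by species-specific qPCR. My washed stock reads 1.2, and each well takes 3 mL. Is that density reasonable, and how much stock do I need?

Best answer: Yes, go ahead at 0.3. Heavy seeding can hinder P. gingivalis when it has to build a biofilm alone on bare plastic, which is why those cultures start near 0.01. Your cells will be joining an established streptococcal biofilm, and 0.3 is a workable density for that. Each well needs 0.3 × 3 ÷ 1.2 = 0.75 mL of stock, made up to 3 mL with pre-reduced medium. Expect P. gingivalis to be a small minority at harvest, around a couple of percent, so make sure your qPCR standards cover that range.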